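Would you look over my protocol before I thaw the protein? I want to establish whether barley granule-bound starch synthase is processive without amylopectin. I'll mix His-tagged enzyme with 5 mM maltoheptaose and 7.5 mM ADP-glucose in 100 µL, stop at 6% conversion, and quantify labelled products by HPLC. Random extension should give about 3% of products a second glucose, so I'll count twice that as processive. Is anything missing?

Your cutoff depends on the enzyme having no preference between the original molecules and those it has just made. Whenever the new ones react faster, they take more than their share of later encounters, and separate visits get counted as one long visit.

Maltoheptaose has seven residues, and one addition takes it across an unexplained threshold for this enzyme. Activity is almost flat from three to seven residues, then about 2.8 times higher at eight. That alone raises your 3% to roughly 8%, so a wholly distributive enzyme would pass your test. The mechanism also appears to change from distributive to modestly processive at about that length, which makes seven a particularly poor place to ask the question.

Use an acceptor of eight to ten residues, with maltotriose in parallel, and keep your concentrations. Sample from a few percent conversion onward. At 1 mg/mL enzyme, allow about an hour for the eight-residue acceptor and six for maltotriose, discarding anything taken after the donor is gone.

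Also measure initial rates for each length at equal, subsaturating molarity, and use them to simulate distributive growth. Judge both time courses against that at the same glucose incorporation. Finally, plot the long acceptor's share of multiply extended products against conversion, and claim support for processivity only if the intercept is above zero.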